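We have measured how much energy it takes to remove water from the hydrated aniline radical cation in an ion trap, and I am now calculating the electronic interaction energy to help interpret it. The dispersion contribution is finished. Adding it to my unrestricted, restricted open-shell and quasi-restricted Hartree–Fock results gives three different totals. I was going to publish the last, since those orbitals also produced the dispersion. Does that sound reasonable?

I would publish the unrestricted (UHF) total, after one check. Matching orbitals buys you nothing, as HFLD, the sum you are forming, demands restriction solely for dispersion. For complexes like yours, quasi-restricted reference energies typically cost over half a kcal/mol in accuracy, and UHF tends to do best even where unrestricted MP2 does badly.

So add your existing dispersion to the counterpoise-corrected UHF interaction energy. Then look up ⟨S²⟩ for both bare and hydrated cations. Reconsider the restricted totals only if either approaches 1 or higher, and let a CCSD(T) calculation settle the choice.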